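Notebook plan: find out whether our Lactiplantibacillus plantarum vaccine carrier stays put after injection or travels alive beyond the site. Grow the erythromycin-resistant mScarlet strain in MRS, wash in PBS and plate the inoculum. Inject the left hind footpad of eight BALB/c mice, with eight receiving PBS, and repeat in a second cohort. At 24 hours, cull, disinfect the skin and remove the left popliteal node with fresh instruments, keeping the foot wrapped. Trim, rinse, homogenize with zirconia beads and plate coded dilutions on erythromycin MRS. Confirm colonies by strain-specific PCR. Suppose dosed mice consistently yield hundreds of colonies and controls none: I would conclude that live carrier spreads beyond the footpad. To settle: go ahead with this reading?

Let's picture hundreds of colonies on the plates and ask how they could get there if the carrier had never left the foot. The obvious route is carryover during dissection. The PBS mice cannot reveal that, because their feet hold no carrier to transfer. However, the popliteal node lies behind the knee, well away from the puncture, and we disinfect the skin, keep the foot wrapped, use fresh instruments, and trim and rinse the node. A stray colony remains possible, but hundreds consistently across two cohorts would be hard to explain that way.

Could we be counting something else? Mice carry native lactobacilli, and some may tolerate erythromycin, but those should also appear in controls and would fail the strain-specific PCR. Dead carrier or drained DNA could give a PCR signal in tissue, but neither can form a colony. Loss of the resistance marker or damage from bead beating would lower our counts, so those would mainly trouble a negative result.

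The more interesting possibility is that the injection itself pushes bacteria into the lymphatics. A footpad holds little fluid, and this node drains it directly, so that is quite plausible. It would matter if we claimed active invasion or transport by immune cells. Our question, though, is only whether the carrier stays put, and bacteria flushed to the node and still alive at 24 hours have left the site just as surely as those carried there. Likewise, one node at one time cannot establish replication, persistence or systemic spread, but our conclusion claims none of these.

I would go ahead with the reading as planned. Given the supposed result, the risk of an artefact looks low, and I am confident we could conclude that live carrier spreads beyond the footpad, reaching at least the draining node by 24 hours.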